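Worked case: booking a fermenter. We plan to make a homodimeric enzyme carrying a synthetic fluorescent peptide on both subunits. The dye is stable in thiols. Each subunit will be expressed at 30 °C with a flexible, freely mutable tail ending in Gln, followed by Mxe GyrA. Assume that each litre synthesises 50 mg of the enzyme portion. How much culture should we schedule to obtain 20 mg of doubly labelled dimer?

Dye damage during a long ligation is the obvious anxiety, but this dye withstands thiols.

The weak point is that the schedule starts from the amount made, although the material is perishable while it is being made. Attrition before collection passes into every later figure, and components chosen for their readiness to react are particularly open to it.

Gln is such a component. Like Lys and Arg, it ranks well for cleavage but can allow 40–50% hydrolysis before harvest. Suppose that ligation is 40% efficient. Both subunits must react, so about 16% of dimers qualify. Ignoring early loss gives 8 mg per litre and a booking of 2.5 litres. Losing half the fusion raises that to at least 5 litres, and further if hydrolysed subunits accompany intact partners through purification. Limited evidence also suggests that Gln thioesters can ligate far below the assumed 40%. The simple booking could therefore fall badly short.

Before fixing a volume, change the final residue to Gly and keep a second junction available. Gly is reputed to thiolyse badly, yet it can combine losses under about 10% with good recovery. Because laboratories have not all seen this advantage, the first item on the calendar should be a pilot.

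Express for six hours at 25 °C and assess mass-corrected fusion and free intein bands on a thiol-free gel. Allow at least 12 hours at room temperature for cleavage in 200 mM MESNA, strongly buffered with HEPES at pH 7.4. Ligate as close to 1 mM as possible and confirm enzyme activity. Then multiply the Gly fragment recovered per litre by the square of its measured ligation efficiency, divide 20 mg by that figure, and book at least that volume under the pilot's conditions.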